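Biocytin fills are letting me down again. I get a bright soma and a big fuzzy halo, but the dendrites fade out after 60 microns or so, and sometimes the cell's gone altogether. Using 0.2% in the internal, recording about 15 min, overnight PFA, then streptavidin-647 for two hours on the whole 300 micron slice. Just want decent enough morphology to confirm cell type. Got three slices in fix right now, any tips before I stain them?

For these three, give the streptavidin more time and detergent, since two hours barely penetrates a 300 micron slice. Move them out of PFA after the overnight fix, wash three times for 15 minutes in PBS, and permeabilize for two hours in 0.5% Triton X-100. Incubate in streptavidin-647 at about 2 µg/mL with 0.3% Triton for 48 hours at 4 °C on a rocker, then wash for several hours. Mount with a spacer, recorded side up.

A confocal stack will help you find any remaining problem. Dendrites that fade with depth suggest poor penetration or light scattering, which clearing helps. Blunt ends at the surface were cut, so patch cells at least 50 microns deep. Fading in every direction suggests underfilling. Your 0.2% is usually enough, but try 20 to 30 minutes with good access, then 15 minutes in ACSF before fixing.

The halo is probably biocytin spilled on approach, which staining won't remove. Use less positive pressure, get to the cell quickly and avoid repeated attempts in one spot.

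Missing cells have usually left with the pipette. Withdraw slowly along its axis, watching the capacitive transients shrink as an outside-out patch forms. It also helps to notch each slice and sketch the cell's position, because an upside-down slice can make a good fill seem to vanish.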